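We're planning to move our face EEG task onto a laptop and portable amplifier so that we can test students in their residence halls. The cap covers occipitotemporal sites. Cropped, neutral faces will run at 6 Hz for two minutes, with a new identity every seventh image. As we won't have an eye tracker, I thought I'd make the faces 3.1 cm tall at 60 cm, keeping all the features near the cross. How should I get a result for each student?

Begin by making the faces about 7.5–12.5 cm tall, which is roughly 7–12° at your distance. Yours subtend only 3°. With this task and duration, that size weakens young adults' identity responses, and most are detected at some fixation positions but missed at others. Shrinking therefore can't substitute for an eye tracker. The exact miss rate may differ with your amplifier, but ordinary students can end up looking impaired. A good 6 Hz peak won't rule that out, since it nearly always survives with small faces.

Put the cross just below the nasion, at the top of the nose, and ask students to hold their gaze there. Measure the viewing distance in every room, because leaning back shrinks the visual angle.

For analysis, average the occipitotemporal channels and total the first nine multiples of 6/7 Hz, excluding 6 Hz itself. Count z > 1.64 against nearby bins as a detection. Rerun any miss, and if it recurs, test other positions twice each.

A 9 cm face fits easily on a laptop, so use that.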